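A label trusted to identify one thing may also mark others that nobody checked.

The mouse tool γGT-Cre, meant to delete genes in the kidney, can also delete them in the spine, even when a limb bone tests negative. This possibly causes spinal deformities that are then blamed on the kidney.

Likewise, the protein MPP8 is used to locate the gene-silencing complex HUSH on DNA. It also binds with other partners, so its signal can rise where HUSH is being lost. In both cases, the intended target receives credit for something else.

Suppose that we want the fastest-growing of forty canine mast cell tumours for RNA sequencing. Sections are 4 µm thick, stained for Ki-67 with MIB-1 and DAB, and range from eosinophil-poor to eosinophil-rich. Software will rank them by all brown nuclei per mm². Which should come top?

Here, too, one label decides membership, so anything else carrying it swells the total. Brown colour corresponds to MPP8, and granulocytes to its other partners, although their staining is weak and nonspecific. Expect eosinophil-rich tumours to rank too high, displacing some faster growers.

Dividing by area leaves these false positives in the count. Instead, grade nuclei by intensity and rank by strongly positive nuclei per mm². On a scale from 0 (darkest) to 255, start with strong below 70, and adjust until recognisable granulocytes are excluded. This appears to reduce the bias, but confirming that the remaining nuclei are tumour cells requires KIT and Ki-67 double labelling.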